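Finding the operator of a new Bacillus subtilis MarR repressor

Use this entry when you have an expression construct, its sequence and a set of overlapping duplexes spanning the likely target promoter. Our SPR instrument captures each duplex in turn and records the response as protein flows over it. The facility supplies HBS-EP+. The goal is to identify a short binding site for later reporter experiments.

1. **Look for cysteines.** Even one per chain may tie dimers together, adding mass that makes all probes respond strongly. Cysteine-free constructs need no reductant.
2. **Supplement running and dilution buffers with fresh 1 mM DTT before the first screen.** This matters most. Facility buffer permits oxidation, and the 1 mM TCEP you should use in purification gets diluted away.
3. **Run 10, 100 and 1,000 nM alongside unrelated DNA.** Genuine sites can be weak.
4. **Normalize late, reference-subtracted signals.** Divide by captured DNA response × (dimer mass/probe mass) × 0.78. Ratios well above one suggest multimers or multiple sites.
5. **If all probes respond, pre-reduce the protein and rerun in DTT, otherwise identically.** Do this before trying dilution, salt or competitor, which leave disulfides intact.
6. **Check reduced, untreated and peroxide-treated samples on a nonreducing gel.** How often oxidation interferes is unknown, so look for larger bands that reduction removes. If reduction changes nothing, investigate charge effects, aggregation and surface binding.
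7. **Trim and align the remaining positives.** Their shared region defines the site.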